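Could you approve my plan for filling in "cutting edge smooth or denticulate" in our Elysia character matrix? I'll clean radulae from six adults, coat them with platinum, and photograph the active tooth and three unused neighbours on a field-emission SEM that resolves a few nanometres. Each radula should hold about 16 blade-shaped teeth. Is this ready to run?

Most people would ask whether you can see very fine denticles, but your instrument has ample resolution. My concern is that four consecutive members of a series will represent all of it. Agreement along one short stretch cannot exclude a different state elsewhere, however sharp the pictures.

You would leave three quarters of each radula unseen, so an animal that makes denticles could enter the matrix as smooth. A single Elysia radula can hold both kinds of edge, including denticles on an old descending tooth when the active tooth has none. Few animals have been examined this way, and nobody knows why it happens.

Before booking, extend the plan to every fully formed, accessible tooth in both limbs. Lay the radula on its side, number outward from the active tooth, and score each edge as denticulate, smooth or unscorable, tilting to confirm the smooth ones. Keep going even when the first four agree. Code a mixed animal as having both states, and don't separate species on that column alone.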